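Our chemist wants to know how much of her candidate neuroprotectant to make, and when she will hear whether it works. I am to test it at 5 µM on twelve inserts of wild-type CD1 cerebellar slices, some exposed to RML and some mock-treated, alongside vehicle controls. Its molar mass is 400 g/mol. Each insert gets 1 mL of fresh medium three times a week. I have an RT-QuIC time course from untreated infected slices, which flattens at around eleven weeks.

Both answers depend on when the untreated neurons die. Ordering for twelve weeks would cover the rise in prions, but I would run out about two months before there was measurable damage. These slices keep roughly the live animal's pace, with Rbfox3 and Syn1 loss detectable from about day 140.

I can check this against my curve by fitting log10 seeding activity to y = M/(1 + exp(−k(t − h))), with maximum M, rate k and midpoint h. The plateau time is h + ln(19)/k. Adding nine to ten weeks to a plateau at week eleven gives week twenty or twenty-one. I will therefore compare on days 140 and 168, making the latter primary. That lag rests on little evidence, so I must see loss in infected vehicle slices relative to mocks before judging her compound.

Twenty-four weeks requires 72 mL per insert, or 864 mL for twelve. At 2 mg/L, that is 1.73 mg. Good cultures last that long, but poor ones may not, so I will double it for a backup batch and add 20% overage. I will request 5 mg and tell her to expect an answer in about six months.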